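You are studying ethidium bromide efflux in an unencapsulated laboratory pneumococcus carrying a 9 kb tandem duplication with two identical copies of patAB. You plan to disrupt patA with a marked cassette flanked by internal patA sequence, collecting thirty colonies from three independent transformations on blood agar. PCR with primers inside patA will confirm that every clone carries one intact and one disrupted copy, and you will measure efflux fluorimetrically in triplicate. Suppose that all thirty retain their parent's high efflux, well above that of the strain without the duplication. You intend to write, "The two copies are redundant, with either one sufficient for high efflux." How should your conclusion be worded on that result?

Look first at what the PCR can see. Primers inside patA give an intact band and a disrupted band whichever copy received the cassette. Your sentence, however, makes two claims, that the first copy works without the second and that the second works without the first. You need both kinds of clone to support it.

It is reasonable to expect both among thirty colonies. The targets are identical, and if they were recovered equally often, getting only one kind would be vanishingly unlikely. But colonies are counted after selection. If position affects expression of the marker, or the cost of carrying it, one kind could dominate. Three independent transformations guard against picking siblings, but would repeat that bias each time.

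Now use the comparison strain. It has one intact patA and low efflux, while your clones have one intact patA and undiminished high efflux. Copy number alone therefore cannot explain the result. A tandem duplication creates a new junction, which can place one copy behind a stronger promoter while the other keeps its original surroundings. Identical genes can then behave very differently, and your result could arise if every recovered insertion lay in the quiet copy. Both copies might instead be activated, but that needs an explanation of its own, so equal recovery is unsafe to assume.

Measurement noise is a smaller concern, given the clear separation from the control. More replicates would not reveal which copy remains.

Write, "High efflux was retained in all thirty transformants carrying one disrupted and one intact patA copy; which copy was disrupted was not determined." That wording is secure, whereas redundancy remains unproven because of the risk that only one kind of insertion was recovered. Claim that either suffices only after PCR anchored outside the repeat and at its junction shows both kinds among the high-efflux clones.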